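What can be learned by silencing a gene that is already nearly silent? HepG2 liver cancer cells make almost no RNA for the common enzyme NSD1, so an uneventful knockdown may be misread as evidence that other enzymes compensate. More generally, a familiar stock can depart from normal in an unchecked respect, and that departure becomes the finding.

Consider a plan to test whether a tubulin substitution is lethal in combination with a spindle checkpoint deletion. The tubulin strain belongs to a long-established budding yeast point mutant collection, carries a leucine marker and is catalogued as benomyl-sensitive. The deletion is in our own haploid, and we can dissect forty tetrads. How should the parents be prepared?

The collection strain is our HepG2, and a normal genome beyond the tubulin gene is the untested premise. If that fails, spores might die for unrelated reasons and suggest a false interaction. An expression test would not help here, since the doubt concerns chromosomes.

Yeast histone libraries give grounds for checking. Their strains may become diploid yet mate normally, producing triploids with many dead spores, and pronounced phenotypes can disappear or worsen on reconstruction. Whether this collection behaves likewise is unknown. Run flow cytometry against haploid and diploid standards before mating. Remake the substitution and its wild-type control in a fresh haploid, retest several isolates on benomyl, and cross those, accepting lethality only if death tracks the double-mutant genotype.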